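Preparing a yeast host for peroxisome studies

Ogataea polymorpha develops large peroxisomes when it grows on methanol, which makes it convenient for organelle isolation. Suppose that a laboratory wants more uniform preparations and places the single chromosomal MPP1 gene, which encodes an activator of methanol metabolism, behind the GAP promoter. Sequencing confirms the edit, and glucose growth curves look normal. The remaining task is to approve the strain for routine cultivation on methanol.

Glucose growth cannot qualify this host. Native activator expression surges on methanol, whereas GAP-driven supply can drop, weakening target expression. With one such copy, Komagataella phaffii grows slowly and Candida boidinii fails to grow. That evidence is limited, so test Ogataea directly.

Construct strains carrying one, two and three copies. Compare their activator and target transcripts with those of a native-promoter control hourly for four hours on methanol, then follow growth and formaldehyde for several days. Adopt the lowest dosage matching control growth and clearance. Retain the native promoter if expression must respond normally to methanol concentration.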